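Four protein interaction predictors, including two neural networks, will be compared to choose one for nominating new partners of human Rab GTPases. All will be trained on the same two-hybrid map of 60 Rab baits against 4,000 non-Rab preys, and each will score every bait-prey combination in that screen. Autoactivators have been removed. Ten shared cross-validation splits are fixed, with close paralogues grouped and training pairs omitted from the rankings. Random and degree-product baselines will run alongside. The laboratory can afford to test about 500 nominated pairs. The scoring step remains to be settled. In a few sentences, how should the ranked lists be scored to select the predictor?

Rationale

The screen contains 240,000 combinations, of which only a small fraction will be positive, and the laboratory can pursue about 0.2 percent. Area under the ROC curve would mostly reward ordering far below that cutoff. Even area under the precision-recall curve includes ranks that will never be tested. The quantity closest to the decision is the number of held-out interactions recovered at the top of the list.

That measure can mislead when negatives are sampled artificially or when most pairs have never been examined. Here every combination belongs to the same screen and all are scored, so the class balance is realistic. Some two-hybrid negatives will be missed interactions, particularly for Rabs whose binding depends on nucleotide state. This makes measured precision an imperfect forecast of the eventual yield, but gives no evident reason to favour one predictor.

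Related Rabs share effectors, which could let a neural network succeed by recognising near copies of training examples. Grouping close paralogues and omitting training pairs already addresses that. Promiscuous preys could also fill the leading ranks. With autoactivators removed, however, many such preys may be real partners of several Rabs, and the degree-product baseline shows how much popularity alone achieves. Since the aim is confirmed partners, with no requirement for even coverage of baits, averaging per Rab or penalising hubs would optimise something other than the intended use.

The cutoff should represent the same selectivity as the real nomination. It is 500 when a split ranks essentially the whole matrix, and about 50 when it ranks only a held-out tenth.

Each predictor will therefore be scored by precision at that budget-matched cutoff in the ranking pooled across baits, averaged over the ten shared splits and compared split by split with its rivals and both baselines. The highest mean wins, provided it exceeds the degree-product baseline. This is very likely an adequate basis for selection, and the design needs no additional correction or control.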